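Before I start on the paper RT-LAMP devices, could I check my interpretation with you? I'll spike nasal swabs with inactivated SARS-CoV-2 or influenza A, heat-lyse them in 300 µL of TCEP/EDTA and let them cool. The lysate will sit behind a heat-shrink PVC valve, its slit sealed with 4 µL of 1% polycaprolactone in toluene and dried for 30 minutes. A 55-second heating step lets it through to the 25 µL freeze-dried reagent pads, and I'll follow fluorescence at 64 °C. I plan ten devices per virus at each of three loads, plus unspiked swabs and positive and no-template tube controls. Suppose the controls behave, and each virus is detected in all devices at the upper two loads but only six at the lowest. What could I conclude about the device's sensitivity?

Let's start with what the valve could add to the sample. Four microlitres of 1% polycaprolactone leaves about 40 µg of polymer. It melts near 60 °C, so it will soften, but it remains a viscous, water-insoluble material that should mostly stay on the PVC. Even complete dispersal in 300 µL would give only about 0.13 mg/mL, or 3 µg per pad, of a fairly inert polyester. Its hydrolysis takes months or longer, against 55 seconds of valve heating and perhaps an hour of amplification. The toluene, roughly 3.5 mg, should largely evaporate within minutes of the 30 allowed. Meaningful inhibition from the seal is therefore unlikely.

Could the lysate use up the magnesium, since it rehydrates the pads undiluted? At a typical 1 mM EDTA against roughly 8 mM magnesium, most remains available. Consistent detection at the upper loads would also exclude gross inhibition, and any mild effect is part of the device performance we are measuring.

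Now we count targets. Each pad receives 25 of 300 µL, or about one twelfth of the released RNA. If misses came purely from sampling, 60% detection would correspond to about 0.9 successfully amplifying copies per pad, and 95% would need about three. Actual copy numbers may be much higher, because recovery and initiation are imperfect, but patchy detection near the limit is what we expect.

So we can conclude that, for each virus, the middle load is the lowest tested level detected in every device, and the 95% detection limit probably lies between the lowest and middle loads. Six of ten has a 95% interval of roughly 26–88%, and ten of ten roughly 69–100%, so a formal claim needs about 20 devices at the candidate load, with at least 19 positive. We report this as analytical sensitivity per spiked swab.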